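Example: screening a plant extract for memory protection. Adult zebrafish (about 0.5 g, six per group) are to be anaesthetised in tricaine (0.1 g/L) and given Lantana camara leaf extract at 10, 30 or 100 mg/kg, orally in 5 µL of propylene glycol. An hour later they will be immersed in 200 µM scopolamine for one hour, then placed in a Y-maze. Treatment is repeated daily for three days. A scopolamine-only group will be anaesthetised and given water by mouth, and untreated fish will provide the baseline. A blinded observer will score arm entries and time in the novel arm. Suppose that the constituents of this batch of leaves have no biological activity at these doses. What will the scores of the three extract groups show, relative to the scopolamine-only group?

Your extract groups and scopolamine-only group share the tricaine, gavage and scopolamine, so those effects should largely cancel. The liquid given by mouth does not cancel, because one receives propylene glycol and the other water.

That would hardly matter for a trace of solvent, but 5 µL in a 0.5 g fish is 10 mL/kg. Undiluted, as described, that is about 10 g/kg, a hundred times your highest extract dose. If fully absorbed, it would give roughly 140 mmol/kg. Propylene glycol is an alcohol that causes central depression and incoordination at gram-per-kilogram doses in mammals, and the neat liquid is also a severe osmotic load on the gut. Some will be regurgitated or lost across the gills, but even a fifth remaining at the two-hour test would be about 2 g/kg, and you repeat the dose daily. An effect on behaviour is therefore likely.

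Both of your scores are sensitive to this. Arm entries depend directly on swimming activity, while novel-arm time also reflects anxiety and freezing. A sluggish fish that lingers in the novel arm can even appear to remember better. Neither blinding nor the untreated baseline separates this from an extract effect.

I would expect the three extract groups to resemble one another, with no real dose trend, but to be shifted together relative to the scopolamine-only group by the solvent. Fewer arm entries is my best guess, although the direction of the novel-arm change needs testing and could mimic either protection or added impairment. With six fish per group, the shift may not reach significance. Give the scopolamine control the same 5 µL of vehicle, add a vehicle group without scopolamine, and preferably use a much more dilute solvent or an aqueous suspension. Against that matched control, this inactive extract should show no difference.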